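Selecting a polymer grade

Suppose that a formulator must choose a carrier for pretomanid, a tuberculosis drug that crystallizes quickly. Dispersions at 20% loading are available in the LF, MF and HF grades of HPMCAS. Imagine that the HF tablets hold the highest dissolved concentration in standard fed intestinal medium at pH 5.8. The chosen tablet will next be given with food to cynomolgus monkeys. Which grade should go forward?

The choice needs release data across pH 5.0–6.0, the reported intestinal range of these animals after feeding. The HF dispersion supersaturates at pH 5.8 but delivers only about crystalline solubility at pH 5.0–5.5. Other grades may have different thresholds, so each needs its own measurement.

Compare every candidate with crystalline drug in FeSSIF V2, first at pH 5.0 and 5.8. Use 30 mg of drug in 150 mL, with paddles at 75 rpm and 37 °C. Plot S = C/Cs, where C is dissolved concentration and Cs is the solubility found by stirring excess crystals in that medium for 48 hours at 37 °C and ultracentrifuging. Where a dispersion's rate or plateau drops and the crystals' does not, add pH 5.5 and 6.0 and inspect the residue microscopically. Where nothing drops, test prolonged, gently stirred gastric exposure.

Food delays and tends to reduce exposure from the HF dispersion in monkeys, although intestinal acidity is only one possible reason. Commit to a grade after dosing the leading candidates fed and fasted in matched tablets, with sampling that covers 8–24 hours.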